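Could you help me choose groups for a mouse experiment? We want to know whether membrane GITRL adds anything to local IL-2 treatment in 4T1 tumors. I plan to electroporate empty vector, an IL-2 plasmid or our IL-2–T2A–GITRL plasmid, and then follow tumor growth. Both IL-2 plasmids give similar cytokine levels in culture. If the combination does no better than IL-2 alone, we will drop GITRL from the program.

Before assigning mice, establish that the combination actually displays GITRL. Type II ligands encoded downstream of a secreted protein can barely reach the surface even though cytokine output is fine. You could end up dropping GITRL without ever having tested it.

Make GITRL–T2A–IL-2 your default, accepting the remnant on the ligand. Preserve GITRL's signal anchor, remove its stop codon, and give only IL-2 a signal peptide. This preference is extrapolated from 4-1BBL and IL-12, so transfect both versions beside a two-plasmid control with equal total DNA. Two days later, assess intact cells by flow and medium by ELISA. Advance only a version that supplies both proteins. Check it in T-cell co-culture and blot for uncleaved product if it is weak, though weakness there need not rule it out.

Then randomize mice to empty vector, IL-2, GITRL, the verified combination and the two plasmids mixed. Balance DNA with empty vector, and recheck IL-2 output, since reordering may change it. Your comparison with IL-2 alone can then address what GITRL contributes.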